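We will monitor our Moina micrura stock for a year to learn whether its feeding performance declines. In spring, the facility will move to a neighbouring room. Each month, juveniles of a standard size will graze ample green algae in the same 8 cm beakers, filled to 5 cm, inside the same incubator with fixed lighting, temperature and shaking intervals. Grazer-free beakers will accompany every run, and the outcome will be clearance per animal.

Clearance records become difficult to compare when vessel width or water depth changes between runs. At equal volume, Moina swim and feed more slowly in a taller, narrower container, even though oxygen and grazer-free algal densities agree. Here the beakers, fill and mixing stay the same all year, including after the move. A fixed geometry cannot by itself produce a change between months, so we will make no ratio adjustment and run no vessel comparison.

For each grazed beaker, we will divide that run's mean final grazer-free density by the beaker's final density and take the natural logarithm. Multiplying by water volume and dividing by animal number and duration will give clearance.

We will plot monthly means with confidence intervals and estimate the trend over time, treating each monthly run as one observation. Beaker dimensions and the shaking schedule will be reported so that readers know which setup the rates describe. A sustained fall will be read as reduced feeding in this assay and will prompt a review of the stock's health and husbandry.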